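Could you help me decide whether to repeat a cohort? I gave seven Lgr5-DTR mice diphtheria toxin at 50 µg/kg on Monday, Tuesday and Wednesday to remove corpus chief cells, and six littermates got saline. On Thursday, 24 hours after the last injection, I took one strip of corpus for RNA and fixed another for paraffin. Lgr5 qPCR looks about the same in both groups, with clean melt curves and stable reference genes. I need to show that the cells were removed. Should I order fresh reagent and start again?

Keep the cohort and cut the paraffin blocks. On your schedule, Lgr5 mRNA can sit at control levels even when almost every chief cell is gone.

Your qPCR reflects the number of expressing cells multiplied by the transcripts in each. Losing chief cells raises stromal R-spondin 3, which boosts Wnt signaling, and Lgr5 is a Wnt target. Over three days, surviving gland and isthmus cells apparently make enough extra Lgr5 to erase the whole drop. In situ hybridization would pick up those same transcripts.

Base your decision on a chief cell count:

1. Section matched corpus regions from every mouse, with glands cut vertically.
2. Stain for gastric intrinsic factor (GIF) by immunofluorescence, together with GSII lectin and Ki67.
3. Set a pass mark from pilot material before scoring the cohort. No cutoff is validated, but 80–90% depletion is a reasonable starting point.
4. Count GIF+ cells per gland. Record GIF+GSII+ cells separately, because they may be transitional or regenerating.
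5. Calculate each animal's depletion as 1 − (its GIF+ cells per gland ÷ the saline group mean).
6. Accept mice with near-complete loss of basal GIF+ cells, provided the saline mice retain theirs.
7. Confirm on an H&E section that chief cells are physically missing, since a living cell can lose a marker. Look for increased Ki67 in adjacent survivors.
8. Use your remaining RNA to check that Gif fell and Rspo3 rose.

Your Thursday harvest was well timed, as chief cell markers start returning by the third day after dosing ends. Repeat the experiment if the GIF+ compartment is intact, but do not reject any mouse for unchanged Lgr5.

The evidence for this compensation is limited, and results differ between labs. Plot Lgr5 against the GIF count for each animal to see whether it holds in yours.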